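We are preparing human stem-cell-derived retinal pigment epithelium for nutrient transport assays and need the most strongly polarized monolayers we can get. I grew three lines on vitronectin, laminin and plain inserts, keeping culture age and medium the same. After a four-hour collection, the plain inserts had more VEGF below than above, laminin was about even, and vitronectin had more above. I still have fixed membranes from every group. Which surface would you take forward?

Choose by quantified localization of the basolateral protein BEST1. Brief VEGF collections can appear even or inverted on coatings despite correct cell polarity, so yours count only as secondary evidence.

Stain cross-sections of your membranes for BEST1 and nuclei. Calculate summed fluorescence per signal area on each side, then take basolateral over apical. A result above one indicates proper orientation. Advance the surface with the highest mean across lines, letting resistance, morphology and culture success settle differences within line-to-line scatter. This approach comes from porcine cells, so first confirm clear BEST1 staining in yours.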